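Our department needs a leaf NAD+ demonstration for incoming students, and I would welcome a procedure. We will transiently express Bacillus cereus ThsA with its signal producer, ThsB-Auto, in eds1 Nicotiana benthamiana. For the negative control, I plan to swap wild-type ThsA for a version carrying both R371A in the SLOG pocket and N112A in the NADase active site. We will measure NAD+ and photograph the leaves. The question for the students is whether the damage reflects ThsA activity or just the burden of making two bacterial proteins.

Your control suits that question. Pocket mutants cause trouble in these leaves when their NADase site is intact: R371A then depletes more NAD+ than unstimulated wild type and kills tissue without any ThsB. Your construct also carries N112A, which makes the enzyme catalytically dead. Whether a pocket change loosens an internal restraint or lets a plant metabolite act as a signal, this protein has no working NADase to switch on.

1. Grow the plants to 4 to 5 weeks old, and prepare Agrobacterium cultures for your constructs, p19, empty vector and the usual positive control, SARM1-TIR.
2. Induce the bacteria for about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone.
3. Mix wild-type ThsA with ThsB-Auto at OD600 0.40 each, and do the same for the double mutant with ThsB-Auto. Prepare empty vector and SARM1-TIR separately at 0.80. Include p19 at 0.05 in all four suspensions.
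4. Infiltrate and outline the patches, assigning some to sampling and others to photography.
5. At 40 hours, collect three 6-mm discs per sample. Freeze and homogenize them, add 300 μl cold lysis buffer and spin at 5000 rpm for 5 minutes at 4°C.
6. Dilute the supernatant 1:3 and assay NAD+.
7. Photograph and score the remaining patches at days 5–6. Run the experiment at least three times.

Expect sharp NAD+ loss and dead tissue where wild type meets ThsB-Auto, and living tissue where the double mutant does. The students can attribute that difference to ThsA activity. Go ahead with the R371A/N112A construct plus ThsB-Auto as your negative control.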